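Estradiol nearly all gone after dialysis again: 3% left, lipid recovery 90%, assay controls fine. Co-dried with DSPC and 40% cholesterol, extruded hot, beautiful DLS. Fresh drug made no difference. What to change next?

Replace the DSPC with unsaturated DOPC first, and cut the cholesterol. DSPC with cholesterol can hold very little of a sterol-like drug while giving normal DLS, probably because its tightly packed chains exclude the drug. Cholesterol at 40% also competes with estradiol for space. However, dialysis can also strip properly loaded estradiol, so assay drug per lipid before extrusion, after extrusion and after dialysis to locate the loss.

1. If it disappears at extrusion, it probably never entered the bilayer, and crystals stayed on the membrane, which would still give beautiful DLS. Confirm by extracting the membrane with methanol. Try DOPC, or else POPC or egg PC, with 0 to 10% cholesterol and 1 to 2 mol% drug.
2. If it disappears during dialysis, it is partitioning out. Estradiol dissolves in water at a few µg/mL, so a litre of buffer can remove milligrams. Use a quick spin desalting column, or skip purification at low loading and measure the free fraction.
3. If neither the membrane nor the dialysate accounts for it, suspect adsorption. Rinse the tubing and vessels with ethanol, assay the rinse and use glass where possible.

The gain from DOPC depends on the drug, so next time I'd run your current mixture beside DOPC with and without 40% cholesterol, all at 1 mol% drug, and split each between dialysis and a spin column.

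Even well-loaded estradiol will leave quickly on dilution or in serum. If you need lasting retention, consider a lipophilic ester such as the valerate or, better retained, a long-chain ester, provided a prodrug suits your experiment.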